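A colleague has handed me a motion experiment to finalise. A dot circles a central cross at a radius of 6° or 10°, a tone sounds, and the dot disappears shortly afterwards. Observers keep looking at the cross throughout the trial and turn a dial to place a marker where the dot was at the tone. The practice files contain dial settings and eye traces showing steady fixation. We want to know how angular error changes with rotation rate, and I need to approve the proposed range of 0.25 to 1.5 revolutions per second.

Saccades aimed at a circling dot fall inside its path at rates far below the limit of attentive tracking. That matters when the eye's landing point is the position measure. In such a task I would cap linear speed near 20°/s to keep amplitude around 85% of the radius, and divide by 2πR to get each orbit's top rate.

Here, though, observers hold their gaze on the cross and answer with a dial. The undershoot appears to involve programming a saccade to the moving target, and no such saccade contributes to these settings. The ordinary attentional limit, about 2 rev/s at either radius, is the appropriate guide. The proposed range sits below it, so I will proceed normally.

1. I will use 0.25, 0.5, 1 and 1.5 rev/s at both radii, intermixed, with clockwise and anticlockwise motion equally frequent.

2. I will randomise the starting angle, the time of the tone and the marker's initial position, so that none of them offers a shortcut to the answer.

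3. I will include stationary dots to measure each observer's baseline bias and precision with the dial.

4. I will confirm during practice that everyone can follow the dot at the top rate, because the tracking limit is approximate and differs between people.

5. I will keep the eye tracker running to verify fixation, and repeat trials with a fixation break or a blink at the tone.

6. I will calculate the signed angle between each setting and the dot's true position at the tone, counting errors in the direction of motion as positive. Then I will summarise the circular mean and spread, and model error against rate and radius with observer random effects.

I am approving the range as proposed, with the same rates on both orbits.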